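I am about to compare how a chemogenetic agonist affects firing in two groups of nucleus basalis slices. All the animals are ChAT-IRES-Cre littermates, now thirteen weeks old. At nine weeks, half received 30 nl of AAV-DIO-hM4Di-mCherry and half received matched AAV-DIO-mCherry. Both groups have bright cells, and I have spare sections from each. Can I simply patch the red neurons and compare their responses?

Yes, go ahead. Groups can sample different populations when controls inherit a reporter that retains developmental labeling. That especially affects Vgat crosses, which can mark most cholinergic neurons here and are better replaced with virus. ChAT crosses are usually about as specific as injections.

Both your groups were labeled in adulthood, four weeks ago, so that mismatch is absent. Specificity still varies by lab and animal, so stain your spare sections, looking for ChAT in at least 95% of red cells. Then patch away from the track and compare firing changes.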